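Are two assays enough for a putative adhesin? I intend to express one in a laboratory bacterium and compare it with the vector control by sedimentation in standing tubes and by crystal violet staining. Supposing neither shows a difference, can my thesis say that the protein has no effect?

Test how quickly a centrifuged pellet comes apart before you write that. Both your assays miss two adhesins that slow pellet dispersal in one Photobacterium damselae strain, so your protein deserves the check.

Spin equal volumes of density-matched expressing and control cultures. Roll the intact pellets under their supernatant, following its OD600 for two hours, then resuspend fully to confirm equal totals. If the expressing culture's supernatant consistently clouds more slowly, that alone won't prove tighter binding between cells, so write that the protein increases resistance to dispersal.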